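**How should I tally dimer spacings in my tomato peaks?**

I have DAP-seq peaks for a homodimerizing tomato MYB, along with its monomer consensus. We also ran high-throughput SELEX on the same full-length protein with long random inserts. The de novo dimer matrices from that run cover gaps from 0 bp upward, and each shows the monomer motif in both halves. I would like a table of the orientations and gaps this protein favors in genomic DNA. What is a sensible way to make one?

**Best answer**

Most people would start by counting pairs of consensus matches, and for your protein that should suffice.

Counting goes wrong when two subunits sit so close, at gaps of about 0–1 bp, that one prefers different bases. A search for two consensus copies can then miss even the commonest dimeric site. The way to find out is to learn whole dimer matrices without forcing either half to resemble the monomer. You have already done that with the full-length protein, and both halves match the monomer even at the tightest gaps. You can go ahead as follows.

1. Take windows of equal width around your peak summits, and locate monomer matches on both strands.

2. Classify each pair of matches as direct, inverted or everted, and record the gap. Keep the motif boundaries fixed so that a gap always means the same thing.

3. Build a background that preserves monomer abundance, for example by repeatedly randomizing the positions and strands of the matches within each window. Otherwise, peaks rich in single sites will appear to favor pairs.

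4. For each orientation and gap, divide the observed count by the mean background count. Report the raw counts too, because ratios based on a handful of pairs are unstable.

5. If you also want to predict binding, score bound and unbound windows by their best match. Compare the area under the precision–recall curve for the monomer alone and with each dimer added. Do not reject a conventional dimer for a small gain, since the monomer already detects its halves.

6. List the enriched arrangements, and confirm the leading ones by gel shift against a single-site probe.

If you move on to a paralog, inspect its own dimer matrices first, because close relatives can differ in this respect.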